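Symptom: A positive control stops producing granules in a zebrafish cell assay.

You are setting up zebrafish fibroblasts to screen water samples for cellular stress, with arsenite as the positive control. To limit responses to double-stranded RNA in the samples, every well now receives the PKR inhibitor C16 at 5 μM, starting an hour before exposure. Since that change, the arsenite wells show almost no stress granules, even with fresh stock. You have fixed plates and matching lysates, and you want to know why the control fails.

Likely cause: Suspect the C16, even though arsenite signals mainly through HRI. This pretreatment can nearly eliminate granules while leaving eIF2α phosphorylation intact, so the identity of the kinase offers no reassurance. Like actinomycin D, C16 sends nuclear RNA-binding proteins, including HuR and TIA-1, into the cytoplasm. They are thought to keep the mRNA released from polysomes soluble.

What to do: Begin with HuR localization, the most informative check.

1. Stain HuR in vehicle and C16 wells, with and without arsenite, using an antibody validated in zebrafish. Divide each cell's mean nuclear intensity by its mean cytoplasmic intensity. Values below vehicle indicate relocation.
2. Detect granules with endogenous YB-1, since HuR and TIA-1 backgrounds shift and overexpressed YB-1 suppresses assembly. Calculate total granule area × (mean granule intensity − surrounding cytoplasmic intensity).
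3. Vary C16 concentration and pretreatment time, and plot that signal against the HuR ratio.
4. Blot the lysates for phosphorylated and total eIF2α. Persistent phosphorylation places the block downstream or in parallel.
5. Substitute 2.5 μg/ml puromycin plus 10 μM VER-155008 for arsenite. Then remove C16 while continuing this stress, and look for granules and nuclear HuR to return together over roughly an hour.
6. To test whether the nucleus is needed, give 1 μM cytochalasin D for one hour, spin inverted coverslips at 8,000 × g for 25 minutes at 34°C, wash, and rest the cells for an hour. Apply drug and stress, then compare enucleated cells with intact neighbors. These mammalian conditions may need adapting.

Remedy: Find an exposure that inhibits PKR without moving HuR, or deplete PKR genetically.

Limits: The evidence comes from one rat cell line, and lower doses need testing. Relocation is a correlate, nuclear dependence is established only for actinomycin D, and C16 might also change phosphorylation of RNA-binding proteins.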